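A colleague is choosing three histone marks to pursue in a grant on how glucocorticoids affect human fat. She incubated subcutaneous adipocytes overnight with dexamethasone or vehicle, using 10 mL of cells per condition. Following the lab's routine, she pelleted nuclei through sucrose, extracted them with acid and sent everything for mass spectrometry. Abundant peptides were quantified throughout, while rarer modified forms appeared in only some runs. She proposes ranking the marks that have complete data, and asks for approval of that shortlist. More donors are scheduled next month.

The shortlist should wait until the extraction has been changed. With mature adipocytes, a nuclei-first preparation may deliver only a third to a half of the protein available by direct acid extraction, and the loss varies between samples. Scarce peptides are the first to vanish when input is low. Her ranking could therefore favor marks that are easy to detect and omit those that respond most.

For the coming donors, she should acidify the whole cells. Purifying nuclei achieves little when fat occupies nearly the entire cell and acid itself removes most nonbasic protein.

She should drain each sample, add one packed-cell volume of 0.33 M H₂SO₄ as a starting amount, and homogenize without delay using five Dounce strokes. The working concentration is 0.33 M multiplied by the acid volume and divided by the sum of acid and residual water volumes. Fat does not count.

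Ten minutes at 250 × g will bring the oil to the top for removal. Both the sediment and the aqueous layer can carry histones, so they go together, resuspended, into a new tube for 2 hours of slow rotation at 4°C. She should then centrifuge for 60 minutes at 100,000 × g and 4°C, and precipitate the supernatant with 25% trichloroacetic acid.

A Bradford assay against albumin should show on the order of 100 µg. About two-thirds of the Coomassie staining should lie in histone bands, although other small proteins run there too. If rare marks remain elusive, chromatographic separation is the next addition.

This approach has not been widely replicated, and her nuclear protocol may perform better than most. She can find out by dividing one sample between both routes, including a second acid volume if cells allow. Each extract should be immunoblotted against whole cells at matched cell equivalents. Near-total H3 recovery and at least 70% for H2B would justify proceeding. She should then rank the marks using only samples prepared in the same way.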